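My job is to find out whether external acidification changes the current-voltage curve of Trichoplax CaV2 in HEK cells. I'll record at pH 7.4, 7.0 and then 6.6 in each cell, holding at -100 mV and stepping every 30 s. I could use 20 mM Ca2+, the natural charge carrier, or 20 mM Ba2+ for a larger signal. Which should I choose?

I'll be stimulating each cell dozens of times, with the strongest treatment last. A signal that sags with repetition will trace out a convincing dose response under that arrangement, so stability matters more than size.

In Ba2+, this channel shows an unexplained pulse-by-pulse decline, which persists with 60 s rests at -100 mV. It would bend each curve and make me overestimate inhibition by protons. In Ca2+, the current is steady at my interval.

I'll choose Ca2+, keep the 30 s spacing and finish with a return to pH 7.4. If the currents prove too small and I have to use Ba2+, I'll stop the decline by putting 50 ms at -200 mV immediately before every test step, at every pH. In that case I'll confirm a flat series at +10 mV before acidifying.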